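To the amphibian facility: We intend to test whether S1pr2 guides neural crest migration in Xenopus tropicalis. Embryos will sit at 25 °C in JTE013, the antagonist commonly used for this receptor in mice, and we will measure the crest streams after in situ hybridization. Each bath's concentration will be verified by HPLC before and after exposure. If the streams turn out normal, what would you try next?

Most people would suspect that the compound had decayed, but your HPLC readings will cover that. My concern is that the drug's reputation was earned in a different animal. An inhibitor taken across species may keep its target, lose it or acquire others, conceivably because binding sites differ or tissues admit it poorly. If JTE013 misses the frog receptor, normal streams would lead you to discard S1pr2 without ever having blocked it.

Zebrafish give grounds for that suspicion. There, 50 µM JTE013 doesn't rescue S1pr2 overexpression. Shopping for another label is no safeguard either, since the S1PR3 antagonist TY52156 acts on S1pr1 at 100 µM. None of this establishes what either does in frogs.

I would therefore book injections next. Give separate groups of one-cell embryos mRNA for each Xenopus S1P receptor, including those the drug should spare, and titrate until you have a phenotype you can score reliably. Compare the affected fractions in vehicle and in several doses of each candidate antagonist. Repeat the crest experiment with a treatment that rescues only S1pr2 overexpression, and confirm by CRISPR. If there is no scorable phenotype or no selective drug, go straight to the knockout.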